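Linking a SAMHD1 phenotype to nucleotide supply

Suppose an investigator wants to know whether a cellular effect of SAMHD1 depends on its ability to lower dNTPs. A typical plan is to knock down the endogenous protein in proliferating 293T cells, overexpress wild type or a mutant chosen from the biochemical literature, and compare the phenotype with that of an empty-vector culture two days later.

The comparison works only if the mutant leaves cellular dNTPs unchanged. The allosteric-site mutant D137A looks suitable because, once purified, it is described as defective in both tetramer formation and hydrolysis. In the cells just described, however, it lowers dNTPs to a level intermediate between empty vector and wild type. A phenotype shared by D137A and wild type can therefore be mistaken for one that needs no depletion. The catalytic-site mutant D207N does not lower the pools and is the appropriate hydrolase-dead control.

Laboratories have obtained differing results with D137A, so establish its behaviour locally. In three independent experiments, transfect vector, wild type and both mutants. Harvest at 48 hours, quantify dATP and immunoblot the same samples for SAMHD1. The test is readable only when wild type reduces dATP and D207N stays level with vector.

If D137A reduces dATP, count it among the depleting variants. If it matches vector while expressed about as well as wild type, stop expecting partial depletion under those conditions. With either outcome, base the phenotype comparison on D207N.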